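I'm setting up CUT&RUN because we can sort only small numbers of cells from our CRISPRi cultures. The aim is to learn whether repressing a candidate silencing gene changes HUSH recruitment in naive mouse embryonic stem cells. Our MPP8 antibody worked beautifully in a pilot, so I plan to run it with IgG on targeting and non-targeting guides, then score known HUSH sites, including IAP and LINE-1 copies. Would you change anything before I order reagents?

Add TASOR reactions for both the targeting and non-targeting guides, plus a TRIM28 profile. TASOR defines HUSH, and an endogenous tag is preferable because its antibodies perform poorly.

CUT&RUN cuts near the antibody's target regardless of which complex contains it, just as ChIP recovers every pool of a protein. MPP8 binds independently of HUSH, especially at TRIM28-occupied LTR elements such as IAPs. Its signal can therefore climb at a known HUSH site that is losing the complex, and neither IgG nor a spike-in will reveal this.

In the non-targeting sample, separate peaks carrying both subunits from those carrying only MPP8. Divide them by TRIM28 occupancy, and score IAP and LINE-1 copies separately. For each group and protein, compute log2(targeting/non-targeting) from normalized counts.

Base your recruitment claim on TASOR. If it decreases while MPP8 increases, report less HUSH and more independent MPP8, and look for a similar gain at TRIM28-bound, MPP8-only peaks. Where TRIM28 is absent and both subunits move together, MPP8 remains a reasonable stand-in.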